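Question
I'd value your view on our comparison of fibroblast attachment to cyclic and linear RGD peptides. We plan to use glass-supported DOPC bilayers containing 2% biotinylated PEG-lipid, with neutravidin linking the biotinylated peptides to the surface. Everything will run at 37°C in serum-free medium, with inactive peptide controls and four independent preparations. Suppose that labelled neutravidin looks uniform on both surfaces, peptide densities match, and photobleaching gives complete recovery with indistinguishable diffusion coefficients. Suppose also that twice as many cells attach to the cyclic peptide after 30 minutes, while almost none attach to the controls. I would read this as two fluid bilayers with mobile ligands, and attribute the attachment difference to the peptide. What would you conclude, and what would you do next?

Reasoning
Cyclisation generally holds RGD in a shape that certain integrins bind more tightly, so a twofold advantage is plausible from what I know of these peptides. Could something else about the surfaces produce it?

I first wonder whether the lipids might be fluid while the ligands are stuck, since neutravidin can bridge several biotinylated lipids. That would matter if recovery came only from a lipid dye. Here the stated label is on neutravidin, which carries the peptide, so complete recovery reports on the relevant anchor. It also argues against a carpet of unfused vesicles or a substantial immobile fraction. DOPC is far above its melting transition at 37°C, which fits.

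Could the cells be gripping bare glass through defects too small to see? Uniform fluorescence would not exclude that, but such defects should also support attachment on the inactive controls, where almost nothing sticks. The same observation argues against binding to neutravidin itself. Serum-free medium and a 30-minute assay leave little opportunity for adsorbed or secreted matrix to take over.

Unequal presentation is another candidate, but peptide densities and diffusion coefficients match, and the linkage is shared. Four independent preparations make one lucky bilayer an unlikely explanation.

Then I consider mechanics. Mobile ligands offer little resistance to sideways pulling, so fibroblasts may stay rounded and gather peptide beneath themselves. That would complicate a claim about spreading or mature adhesions, but I am measuring early attachment, which can occur without much traction. If one peptide is gathered more effectively from an otherwise equivalent surface, that is still a consequence of the peptide. I am not claiming that twice the attachment means twice the affinity.

None of these alternatives holds up well against the observations. I am fairly confident that both bilayers are fluid, both present mobile ligands, and the cyclic peptide supports greater early attachment under these conditions. My next step is to report the attachment ratio with its uncertainty across the four preparations and carry on with the cyclic peptide, without adding another control.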